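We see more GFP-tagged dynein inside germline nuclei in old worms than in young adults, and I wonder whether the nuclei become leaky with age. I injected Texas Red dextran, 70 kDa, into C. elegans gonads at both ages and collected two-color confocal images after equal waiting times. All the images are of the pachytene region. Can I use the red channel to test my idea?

Go ahead and use the dextran. Subtract background, divide each nuclear interior's mean intensity by that of the adjacent cytoplasm, and compare ages using one average per worm. Provided young nuclei exclude the probe, higher ratios in old animals support leakiness.

Polyethylene glycol would be preferable as a baseline for embryonic spindle enrichment, because dextran gathers there once the envelope disassembles. Pachytene nuclei have not reached envelope breakdown and have no spindle, so that concern does not apply. Yours is a standard permeability test.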